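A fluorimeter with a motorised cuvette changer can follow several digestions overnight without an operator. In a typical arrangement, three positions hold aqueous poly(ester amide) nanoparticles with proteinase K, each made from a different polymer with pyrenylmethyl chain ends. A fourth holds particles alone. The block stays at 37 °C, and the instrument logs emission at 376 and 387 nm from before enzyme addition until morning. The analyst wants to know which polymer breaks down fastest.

The two signals come from pyrene's first and third emission bands, whose balance reflects the polarity around the label. In these particles its surroundings are already polar, so R = I(387)/I(376) starts near 0.61, much like pyrene in water. Hydrolysis raises R to about 0.67–0.69. Searching the log for the fall expected when pyrene leaves an oily core therefore misses the degradation.

Check both band positions with a full scan, exciting at 339 nm. For each cuvette, plot ΔR = R(t) − R(0), using its own intact reading as R(0). Give each polymer an enzyme-free run, and count only a rise that this control lacks. Set the changer to cycle every few minutes at first.

Rank the polymers by the time at which ΔR peaks, with the earliest being fastest. The morning readings can mislead because R may slip partway back, leaving a fast polymer below a slow one. The peak comes before degradation is complete, and the decline is not recovery. Evidence covers few polymers, so confirm the direction with particles hydrolysed in 2 mM NaOH for 24 hours at 37 °C.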